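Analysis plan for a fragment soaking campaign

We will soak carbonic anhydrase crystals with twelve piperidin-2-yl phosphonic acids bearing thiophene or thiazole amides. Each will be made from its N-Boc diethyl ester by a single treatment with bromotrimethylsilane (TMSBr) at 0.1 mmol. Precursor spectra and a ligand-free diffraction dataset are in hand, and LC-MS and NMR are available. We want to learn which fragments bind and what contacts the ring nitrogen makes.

Those contacts can be interpreted only if the nitrogen is unsubstituted, and TMSBr alone is expected to alkylate some of it. A disordered ethyl group could go unseen in the density, so we will control this during synthesis.

Each precursor will be vacuum-dried for at least 30 minutes with 3.5 equivalents of 3-mercaptopropyl silica, then stirred in dry acetonitrile with 6.0 equivalents of triethylamine for 5 minutes. Only then will 5.0 equivalents of TMSBr in acetonitrile be added, dropwise at 0 °C. Reactions will run at room temperature for 12–48 hours, until fully deprotected. We will reserve extra precursor because yields vary widely.

Our initial workup will be filtration, evaporation, hydrolysis in aqueous methanol and reversed-phase desalting.

Any LC-MS peak 28 units above target will be assigned by proton NMR, since the monoethyl ester and N-ethyl product share that mass. Desalting must come first, as triethylammonium also gives N-ethyl signals. For O-ethyl we will extend the reaction, and for N-ethyl we will try more thiol silica. Fragments of confirmed identity will proceed to soaking and contact analysis.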